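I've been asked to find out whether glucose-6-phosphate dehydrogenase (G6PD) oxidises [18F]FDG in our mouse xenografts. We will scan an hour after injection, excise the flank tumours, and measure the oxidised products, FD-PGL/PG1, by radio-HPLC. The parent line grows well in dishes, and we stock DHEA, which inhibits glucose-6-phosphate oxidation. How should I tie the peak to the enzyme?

What I know about the drug concerns the natural substrate, but what I'll count comes from an imitation of it. An inhibitor might treat the two quite differently, and in living tissue it could shift delivery or disposal too. The product could go either way.

In cultured cancer cells it can go up: both DHEA and G6PDi-1 can increase FD-PGL/PG1 and uptake. Knocking down G6PD can nevertheless lower the metabolite, with little effect from knocking down hexose-6-phosphate dehydrogenase (H6PD). So dosed mice might give me brighter tumours and a bigger peak, and I'd cross off the right enzyme. I can only suspect this, since it's unconfirmed in animals and culture results vary between labs.

I can't take the direction of the FDG response from inhibition of glucose-6-phosphate oxidation, so I'll check the parent line before booking mice. Lysates will get 30 mM FDG-6-phosphate or glucose-6-phosphate, plus 0.6 mM NADP+, with and without DHEA. Intact cells will get separate G6PD and H6PD knockdowns, blotted for both at around 72 hours, then an hour of tracer in 1 g/L glucose. Whichever knockdown lowers the peak is the one I'll carry into tumours.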